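In the mouse accumbens shell, few adult neurons carry both D1 and D2 dopamine receptors. Even so, a genetic tool aimed at D1 cells can eliminate its target transcript from most D2 cells, possibly by acting earlier in development. Only measuring both types reveals this. Selectivity seen at one moment need not describe a longer history.

**Exercise**

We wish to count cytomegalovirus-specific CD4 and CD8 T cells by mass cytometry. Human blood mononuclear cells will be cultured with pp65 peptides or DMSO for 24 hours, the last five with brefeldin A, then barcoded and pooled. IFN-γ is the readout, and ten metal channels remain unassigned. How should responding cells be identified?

**Solution**

A signal is again expected to single out one population throughout an extended period, during which others may acquire it and be counted under the wrong name. Peptide-specific cells match the D1 neurons, IFN-γ matches the genetic tool, and indirectly activated lymphocytes match the D2 neurons. The risk is overstating antiviral memory.

The route differs, because here one population induces the signal in another. With spike peptides, responders' IFN-γ activates mucosal-associated invariant T (MAIT), γδ and NK cells, which can be most producers by 24 hours. DMSO subtraction fails because the effect needs peptide, and CD69 gating fails because bystanders express it. Similar behaviour with pp65 is plausible but needs checking.

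Assign channels to TCRγδ, Vα7.2 and CD161. From live, single CD3+ cells, remove γδ cells and Vα7.2+CD161-high MAIT cells, then gate CD4, CD8 and IFN-γ. In several donors, compare eight and 24 hours with and without these exclusions. If bystanders accumulate, exclusion should chiefly lower the later count.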